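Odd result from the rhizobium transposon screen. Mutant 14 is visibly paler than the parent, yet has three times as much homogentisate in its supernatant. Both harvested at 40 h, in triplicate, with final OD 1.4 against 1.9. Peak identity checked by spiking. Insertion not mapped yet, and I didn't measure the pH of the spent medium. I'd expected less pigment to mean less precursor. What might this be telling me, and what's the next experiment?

My best bet is that you caught the two strains at different stages. Pyomelanin forms when excreted homogentisate oxidises and polymerises, so the free precursor can peak around first browning and be largely gone while the colour is still deepening. At 40 h the parent may be past its peak and the slower mutant near its own. Your mutant has about four times as much per unit OD, but that measures what is left, so it could still make less overall.

The other possibility is slower conversion to pigment, which depends strongly on pH and oxygen. The likeliest cause of that is more acidic spent medium, since autoxidation slows markedly below neutrality. More interesting would be loss of an oxidising activity, such as a laccase-type enzyme or the copper delivery it needs.

Start by regrowing both strains with identical flask volumes and shaking, following homogentisate, A400, OD and pH. The timing in your rhizobium is uncertain, so sample at each strain's first colour and at intervals of 12 h or less on either side, continuing to 72 or 96 h. Spin, acidify and freeze the HPLC samples promptly. The same curves shifted later mean a simple delay, whereas homogentisate that lingers with little browning points to slow conversion. Look at the pellets too, since bound pigment can make a supernatant look pale.

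If conversion looks slow, filter fresh supernatants, leave a portion of each untouched, and adjust the rest to the same pH, around 7.5, in 50 mM MOPS or phosphate. Top up the parent's homogentisate to match, and include fresh medium with the same concentration as a control. Shake them in air and follow homogentisate and the rise in A400 for 24 to 48 h.

If matching the pH removes the difference, confirm it by growing the mutant in buffered medium. If the parent's supernatant still browns faster, heat it for 10 minutes at 95°C before adding homogentisate, as loss of that advantage points to an enzyme. If the supernatants behave alike and their original pH was similar, compare washed cells given homogentisate, because the activity may be cell bound.

Map the insertion now by arbitrary PCR or genome sequencing, as the gene may shorten all of this. Complement it before assigning a function, since transposons can also affect downstream genes.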